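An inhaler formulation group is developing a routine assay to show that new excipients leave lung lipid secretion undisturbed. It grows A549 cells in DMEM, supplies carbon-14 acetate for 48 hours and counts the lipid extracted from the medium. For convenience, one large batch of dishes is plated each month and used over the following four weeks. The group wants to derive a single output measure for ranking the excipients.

The dishes will differ in age by weeks, and age changes the quantity being measured.

Let C be lipid counts per millilitre, V the medium volume and P the cell protein. Labelled lipid reaches the medium through secretion, s per unit protein, and through release from dying cells, D. Thus CV = sP + D, and the measurable index is CV/P = s + D/P.

Dividing by protein corrects for biomass, but it neither holds s constant nor removes D. In unpassaged A549 cells, s crests after roughly a week and then falls as death increases. Phosphatidylglycerol synthesis all but disappears during the fourth week, however differentiated the cells look. An excipient's rank could therefore depend on its testing date.

It follows that age must be fixed where s is large and D is small. Plate weekly at 3,000 cells per square centimetre, label serum-free from day 5, and calculate CV/P on day 7 against matched controls. Check death in unlabelled wells using annexin V and propidium iodide. Because the optimum is only loosely established, confirm it against days 4 and 10.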